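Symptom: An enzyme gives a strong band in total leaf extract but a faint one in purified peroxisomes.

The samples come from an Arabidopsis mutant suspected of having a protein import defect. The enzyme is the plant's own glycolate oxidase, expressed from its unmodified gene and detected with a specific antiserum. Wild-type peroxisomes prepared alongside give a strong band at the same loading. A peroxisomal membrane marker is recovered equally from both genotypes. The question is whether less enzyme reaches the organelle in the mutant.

A hasty report that dismissed this faint band as a quirk of detection would overlook a probable import defect. Such caution belongs to HA-tagged proteins engineered to enter plant peroxisomes. Those can deliver RNA efficiently while barely showing in the organelles, even with antibodies against the protein itself, so they call for a cargo assay and heavier loading.

Here the protein is an untagged resident enzyme, and the wild type shows that it normally accumulates and is readily detected. Read the blot in the usual way.

1. Load equal amounts from both genotypes and keep signals within the linear range.
2. Divide the peroxisomal enzyme signal by the membrane marker signal, and compare genotypes across independent preparations.
3. Probe the soluble fraction for enzyme left outside the organelles.
4. Check the location by immunolabeling fixed tissue, since fragile peroxisomes can leak during isolation.

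Less enzyme in peroxisomes, together with more in the cytosol of fixed cells, supports impaired import. No RNA assay or extra loading is needed.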